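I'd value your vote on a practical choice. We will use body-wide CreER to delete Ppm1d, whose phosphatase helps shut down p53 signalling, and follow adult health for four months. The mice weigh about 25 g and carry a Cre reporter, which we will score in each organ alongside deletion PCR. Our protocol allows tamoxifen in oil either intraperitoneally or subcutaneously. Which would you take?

The usual objection is that one route might recombine poorly, but your reporter and PCR would reveal that. I'd think more about giving an irritating treatment while removing the means of calming the response to it. Under those conditions, a disturbance that fades in controls may grow into disease in mutants, and pass for a spontaneous phenotype.

Without this phosphatase, p53 activation in a gut exposed to the injection might persist, and you would overestimate how much healthy adults need the gene.

I can't say that it will. The warning comes from modest evidence in E3-dead MDM2 mice, where intraperitoneal dosing can cause severe, mutant-only gut injury, probably by stressing tissue primed with p53, while subcutaneous dosing is tolerated with similar switching. I would pilot the subcutaneous option, at 3 mg followed by three daily doses of 2 mg. Weigh daily and inspect the intestine on days 5 and 10. Should early illness appear, compare the routes at equal dose and deletion before interpreting it.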